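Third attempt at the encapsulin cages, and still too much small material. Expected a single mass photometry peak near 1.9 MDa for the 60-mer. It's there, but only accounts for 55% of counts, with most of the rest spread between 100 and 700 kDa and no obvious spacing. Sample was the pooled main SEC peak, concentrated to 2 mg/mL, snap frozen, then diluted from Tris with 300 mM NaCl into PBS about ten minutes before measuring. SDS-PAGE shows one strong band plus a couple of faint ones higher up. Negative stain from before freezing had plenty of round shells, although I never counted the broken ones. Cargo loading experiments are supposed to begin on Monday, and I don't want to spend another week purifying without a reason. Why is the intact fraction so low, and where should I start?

My best bet is freeze-thaw damage, but the prep is probably usable. Mass photometry counts particles, so if the small species average 400 kDa, about 85% of the detected mass is intact.

Check these in order:

1. For freezing damage, compare with unfrozen material, if any remains. If that is better, store at 4 °C or freeze with 10% glycerol.
2. For dilution or buffer effects, measure immediately and after ten minutes in both PBS and your Tris/NaCl. Use the better buffer and dilute just before measuring.
3. For background, run buffer blanks and filter or replace noisy buffer.

If the small material persists, run an aliquot on SEC and measure the peak fractions immediately. If they are clean, repeat with the batch, keep it unfrozen and start on Monday.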